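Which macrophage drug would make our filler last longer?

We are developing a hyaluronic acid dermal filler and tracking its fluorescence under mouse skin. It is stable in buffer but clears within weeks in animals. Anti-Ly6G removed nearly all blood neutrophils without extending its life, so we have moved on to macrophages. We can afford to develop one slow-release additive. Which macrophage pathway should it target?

Antibody depletion leaves some neutrophils in implants, and those few may supply enough oxidant for nearly normal degradation. Your data therefore cannot justify choosing a macrophage drug yet.

First compare filler half-life in gp91phox-deficient mice, which lack the phagocyte oxidative burst, with sex- and background-matched controls. Then irradiate normal mice, transplant stem cells, and sample implants as neutrophils return. If the filler persists without the burst, and breakdown after irradiation resumes as neutrophils arrive, aim your additive at oxidation. Both tests affect other cells too, so macrophages could still contribute.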